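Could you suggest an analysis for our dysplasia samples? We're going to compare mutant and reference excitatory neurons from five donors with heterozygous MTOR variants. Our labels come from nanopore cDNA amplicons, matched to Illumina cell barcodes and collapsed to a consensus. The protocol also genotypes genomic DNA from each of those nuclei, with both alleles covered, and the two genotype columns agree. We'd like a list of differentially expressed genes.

Use your labels as they stand. Barcode matching and consensus can overcall MTOR mutants severalfold, which matters when cDNA reads are the only evidence for a nucleus's genotype. Yours are already confirmed by DNA from the very same nuclei.

Sum the raw expression counts by donor, neuronal subtype and genotype. Within each subtype, fit a pseudobulk model with terms for donor and genotype, so that mutant neurons are compared with reference neurons from the same person. Report the genotype effects with fold changes and adjusted p-values.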